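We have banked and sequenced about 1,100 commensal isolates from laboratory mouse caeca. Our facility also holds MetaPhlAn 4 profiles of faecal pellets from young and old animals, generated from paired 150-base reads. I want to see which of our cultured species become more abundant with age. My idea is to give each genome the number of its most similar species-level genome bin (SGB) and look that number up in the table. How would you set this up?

Use similarity for a first assignment, then verify it by passing simulated reads through MetaPhlAn. Its calls depend on marker genes, so a whole group of isolates can closely match one SGB yet be counted under another, even with the correct database. You could miss an age trend or borrow one from a different species.

1. Obtain the SGB centroids for the release your facility used, substituting a representative wherever a centroid is missing, and search your genomes against them with FastANI.
2. Pencil in the top hit if average nucleotide identity (ANI) exceeds 94% and more than 30% of query fragments match. These are working thresholds from gut bacteria, so watch how they perform in your mice.
3. Draw three to five isolates at random from every bin, and add all those that failed. That number has not been validated, so test more if you can. Do not skip convincing bins, because high ANI does not guarantee the same marker call.
4. Use ART to make a separate set of paired 150-base reads at tenfold coverage for each chosen genome.
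5. Have the facility process these with the version, database and options used for the pellets. Look for one dominant SGB apiece, and investigate multiple substantial hits for contamination or ambiguous markers.
6. Tabulate ANI assignments against MetaPhlAn calls. Leave matching bins alone. When a bin's tested isolates all point to one other SGB, move all its isolates there. When the calls are split, run the remaining members and assign each separately.
7. Rescue the ANI failures using their MetaPhlAn calls, leaving out any that remain unassigned.
8. Store the ANI, MetaPhlAn and final labels, and merge using MetaPhlAn's full identifier, group suffix included.

Before comparing ages, inspect any frequently cultured species that never appears in the pellets. If MetaPhlAn misses its simulated reads too, enter its abundance as unknown. Report your own disagreement rate, since no general figure exists, and remember that the new labels locate table rows without settling taxonomy.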